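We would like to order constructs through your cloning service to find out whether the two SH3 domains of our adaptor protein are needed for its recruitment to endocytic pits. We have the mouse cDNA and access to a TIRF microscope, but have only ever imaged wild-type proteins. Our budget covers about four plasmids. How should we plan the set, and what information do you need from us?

I would order the wild type and three clean deletions, with the same vector and fluorescent tag:

1. The wild type provides your reference.
2. Deleting the first SH3 domain tests its contribution.
3. Deleting the second does the same for that domain.
4. The double deletion tests whether they are needed at all and reveals redundancy.

Cut at the edges of each predicted fold and keep everything else, especially linkers, which may aid recruitment. Deletions come first because a mutated domain left in place can sometimes impair a protein that works without it. Substituting the conserved binding-groove tryptophan, usually with alanine or lysine, is the follow-up for testing proline-rich ligand binding, or the better start if the domains look structurally integral. Use mEGFP or a tag you have already validated, and a weak promoter, since overexpression can mask recruitment defects.

Please send us the cDNA and its sequence or accession number, the isoform, domain boundaries if known, your preferred vector and tag position, the cell type, and your laser lines. Also tell us whether the protein dimerizes, because endogenous protein could carry mutants into pits. If so, plan on knockout cells or knockdown, and send the siRNA target so that the constructs can be made resistant.

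Your wild-type imaging settings should carry over. Co-express a red clathrin light chain marker, choose similarly dim cells, and image every 1 to 2 seconds for 5 minutes at 37 °C. Compare enrichment at pits over local background in 10 to 15 cells per construct in each of three experiments, and confirm the expected sizes and comparable expression by blot. Image the wild type and double deletion first. Normal recruitment means the domains are dispensable under those conditions. If it is lost, check folding or try another boundary before claiming a requirement.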